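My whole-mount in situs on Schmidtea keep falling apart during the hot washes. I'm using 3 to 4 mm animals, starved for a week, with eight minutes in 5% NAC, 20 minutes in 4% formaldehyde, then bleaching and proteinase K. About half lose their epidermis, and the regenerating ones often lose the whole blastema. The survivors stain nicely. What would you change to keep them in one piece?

My best bet is that NAC and proteinase K together are too harsh for animals this small. Your good staining suggests you have room to ease off.

- Cut NAC to five minutes with gentle rocking, since it damages epidermis and young blastemas.
- Halve the proteinase K, or try 1 to 2 µg/ml for ten minutes, then postfix in 4% formaldehyde for ten minutes.
- Extend the initial fixation to 30 minutes using fresh formaldehyde.
- Prewarm the washes, keep animals submerged, and use mesh baskets to avoid pipetting them.

Compare shorter NAC, reduced proteinase K and both together, with ten regenerates each. If blastemas still detach, switch to the nitric acid and formic acid (NAFA) protocol, which omits both treatments and preserves these tissues much better.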